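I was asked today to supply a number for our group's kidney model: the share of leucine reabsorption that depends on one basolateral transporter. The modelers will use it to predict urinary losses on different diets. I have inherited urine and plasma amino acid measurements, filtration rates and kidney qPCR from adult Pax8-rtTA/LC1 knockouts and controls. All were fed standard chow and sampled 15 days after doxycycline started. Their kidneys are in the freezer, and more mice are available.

I could simply compare reabsorption between genotypes, but that assumes the knockouts lacked the protein. The qPCR cannot tell me that. Tubular cells survive a long time, and at day 15 the cortex may retain more than half of a stable transporter. I would hand over too small a number, and every prediction would inherit it. I will blot the stored kidneys and plan a fresh cohort.

1. I will sample pilot mice near weeks two, four and five. The five-week schedule has thin support, from LAT4 alone, and it is unclear whether the booster adds anything to the wait. My protein might clear sooner or later.

2. I will blot cortical and medullary membrane fractions separately, since faster medullary loss could flatter a pooled sample. With normalized signals, depletion = 1 − knockout/control, and my target is about 0.90 in cortex. Co-staining sections with B0AT1 will show whether proximal tubules have lost the protein.

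3. Unless the pilot says otherwise, knockouts and littermates will get 2 mg/mL doxycycline in 2% sucrose from day 0 to 10 and from day 28 to 30. All will start at the same age, so that age cannot masquerade as a diet effect.

4. By day 28, I will assign each genotype to isocaloric 18% or 40% casein. Unused capacity may cover the defect at normal intake, and the model needs to know what happens under load.

5. Days 32–34 are for metabolic cage habituation, with 16 hours of food access from lights-off. I will gather urine on days 35–36, obtain filtration rates, and then harvest plasma and kidneys.

6. I will assay every amino acid, because partner exchangers' substrates may spill over too, even with unchanged plasma levels.

7. I will repeat the protein check in these very mice.

Only then will I calculate the reabsorption deficit for each diet and send it on, with cortical depletion reported beside it.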